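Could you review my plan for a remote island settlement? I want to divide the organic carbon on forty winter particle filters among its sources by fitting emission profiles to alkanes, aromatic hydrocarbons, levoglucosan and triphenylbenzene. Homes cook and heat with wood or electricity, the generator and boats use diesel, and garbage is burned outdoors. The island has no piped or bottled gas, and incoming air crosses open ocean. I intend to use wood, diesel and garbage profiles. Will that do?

Yes, those profiles match the fuels you describe. A short source list becomes a concern when it excludes something that people burn locally. In Kathmandu Valley winter models, for example, leaving out gas raises the garbage estimate by roughly half, although gas is assigned only a percent or two of organic carbon. Your island has no gas supply and no neighboring town upwind, so you have no local gas emissions to represent.

Run an ordinary chemical mass balance. Subtract field blanks and assign an uncertainty to each marker concentration. Express each profile as marker mass per unit of organic carbon. For every filter, solve for the three carbon contributions that together best reproduce the markers, weighting by the measurement and profile uncertainties.

Read the usual fit diagnostics, then divide each contribution by measured organic carbon to obtain its share. List the remainder as unassigned, and give the uncertainties with your estimates. Go ahead with wood, diesel and garbage, without adding a gas run.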